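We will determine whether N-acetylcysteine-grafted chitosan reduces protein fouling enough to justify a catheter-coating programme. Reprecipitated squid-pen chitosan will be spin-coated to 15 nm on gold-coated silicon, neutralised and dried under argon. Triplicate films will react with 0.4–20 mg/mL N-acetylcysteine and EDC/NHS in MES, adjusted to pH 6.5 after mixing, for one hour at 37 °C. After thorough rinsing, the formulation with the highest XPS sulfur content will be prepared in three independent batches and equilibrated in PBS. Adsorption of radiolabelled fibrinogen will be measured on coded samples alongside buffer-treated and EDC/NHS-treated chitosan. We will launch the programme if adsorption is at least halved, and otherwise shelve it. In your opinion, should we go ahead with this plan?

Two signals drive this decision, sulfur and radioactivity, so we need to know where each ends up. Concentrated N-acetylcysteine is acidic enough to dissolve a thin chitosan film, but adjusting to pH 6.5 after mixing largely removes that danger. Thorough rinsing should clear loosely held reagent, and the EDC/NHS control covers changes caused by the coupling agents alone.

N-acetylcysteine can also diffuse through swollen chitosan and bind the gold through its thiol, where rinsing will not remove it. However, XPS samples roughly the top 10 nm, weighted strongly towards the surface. That hides the buried sulfur only while the film stays in place, so what holds it there? Nothing in our preparation anchors chitosan covalently. It rests on the gold through weak contacts, and we are adding up to about 120 mM of a small thiol that binds the same surface much more strongly. At the upper concentrations, it could displace the film and leave exposed, thiol-covered metal.

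Such a surface could easily give the highest sulfur reading. We would select it, reproduce the damage in three batches, and launch or shelve the programme on how fibrinogen adsorbs to partly stripped gold. Neither control contains thiol, so neither would warn us. We cannot tell in advance where damage would begin, which means measuring the film itself.

We should therefore change the selection before going ahead. We will first exclude formulations that are thinner than buffer-treated chitosan by ellipsometry, or that show rising gold or a 162 eV thiolate peak in XPS. From those remaining, we will take the lowest concentration at which sulfur near 164 eV levels off.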